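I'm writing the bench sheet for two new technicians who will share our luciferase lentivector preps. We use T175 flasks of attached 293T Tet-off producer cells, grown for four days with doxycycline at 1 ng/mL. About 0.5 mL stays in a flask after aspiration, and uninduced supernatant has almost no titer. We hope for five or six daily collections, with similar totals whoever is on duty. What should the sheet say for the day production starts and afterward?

Put "Do not rinse the cells" at the top, because a conscientious technician will otherwise try to wash the doxycycline out. That tends to cost vector over the week and widen differences between people, most likely by weakening the cells' hold on the plastic. Then give them this schedule:

- On day 0, aspirate gently and promptly pipette 35 mL of warm, doxycycline-free complete medium slowly down a cell-free wall.
- On day 1, send the medium to waste and replace it.
- From day 2, save the medium and refeed daily, stopping when much of the sheet lifts.
- For every collection, record volume, infectious titer, and detached cells.

Your leftover half milliliter becomes 1 × 0.5/35.5, or roughly 0.014 ng/mL, after the first fill, not counting what the cells hold. Day 1 cuts it again, so feeding alone does the job.

Score flasks by adding up titer × volume and dividing by 175 cm², since the first titers can mislead. How much skipping the rinse gains is not well established. Should healthy, attached cultures be slow to start, test a few with and without one.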